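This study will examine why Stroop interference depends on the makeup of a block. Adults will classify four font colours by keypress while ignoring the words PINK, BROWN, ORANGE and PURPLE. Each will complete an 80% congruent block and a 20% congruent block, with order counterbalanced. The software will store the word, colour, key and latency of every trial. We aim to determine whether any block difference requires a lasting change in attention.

Our primary test asks whether the congruency-by-block interaction survives adjustment for response retrieval. A word cues the response from its own last presentation, often several trials earlier. This can account for the full interaction, so surviving previous-trial adjustment would establish neither control nor accumulated contingency learning.

Before exclusions, we will identify that presentation within participant and block, regardless of colour. The predictor `match` will equal +0.5 where its response is the one currently required, and −0.5 elsewhere. We will then omit first presentations and trials with an error currently, immediately before or at that presentation. Should block position moderate the interaction, first blocks will be analysed separately.

Using one trial set, we will fit a multilevel latency model containing `cong * block_type`, then separately add congruency sequence and `match`, reporting each interaction estimate with its confidence interval.

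Because existing findings are inconsistent, we will check the reduction against the value our design predicts, about 0.8 times the matching benefit. An eliminated interaction will indicate that retrieval is sufficient. A residual will be reported as ambiguous between control and contingency learning.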